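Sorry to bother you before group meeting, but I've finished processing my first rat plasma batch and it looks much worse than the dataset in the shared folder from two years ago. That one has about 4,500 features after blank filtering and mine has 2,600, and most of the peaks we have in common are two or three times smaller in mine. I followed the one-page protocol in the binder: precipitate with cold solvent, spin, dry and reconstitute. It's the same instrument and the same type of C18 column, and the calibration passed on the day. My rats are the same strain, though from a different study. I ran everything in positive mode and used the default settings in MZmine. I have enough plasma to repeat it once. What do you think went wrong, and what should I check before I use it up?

My best bet is that you injected less plasma equivalent than the earlier run did, through a detail the protocol leaves out. That alone could push many small features below your detection threshold. But raw intensities can also shift two- or threefold over two years, so your prep may be fine. Don't use the remaining plasma yet.

I'd check these in order:

- Reprocess both sets of raw files together, using positive mode only and identical MZmine settings and blank filtering. Set the noise level from your baseline, since the defaults may not suit. If the counts converge, that gap was processing, and if the peak sizes do too, you're done.

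- Compare plasma, transferred supernatant, reconstitution and injection volumes with the old notebook. Reconstituting in 200 rather than 100 µL halves everything. Compare the acquisition methods too, including source settings and scan range.

- Inject the lab's system suitability mix and compare it with historical runs, because calibration mainly confirms mass accuracy. If it's equally low, ask for a source clean and reinject your existing extracts.

- Plot the new/old intensity ratio against retention time. A uniform drop suggests dilution or sensitivity. Mostly late losses suggest an overly aqueous reconstitution solvent or a different precipitant, so find out which were used. If it was acetonitrile, ask whether the plasma was first brought to 1% formic acid, which can raise signal, possibly by freeing protein-bound metabolites, though it wouldn't explain the feature count.

- Check anticoagulant, fasting and freeze-thaw history, especially if the differences are patchy. The old study may also have included dosed animals, which add features.

If the prep remains suspect, practise on spare or commercial plasma. Precipitate 50 µL with 200 µL cold methanol, chill, spin at 14,000 g for 10 minutes and dry 200 µL without heat. Reconstitute in 80 µL, comparing 10% and 50% methanol, then vortex, sonicate for five minutes and spin again. Include blanks and internal standards.

For group meeting, call the comparison provisional. If most features have CVs below 30% in pooled QCs, 2,600 is a respectable dataset and may not need repeating.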